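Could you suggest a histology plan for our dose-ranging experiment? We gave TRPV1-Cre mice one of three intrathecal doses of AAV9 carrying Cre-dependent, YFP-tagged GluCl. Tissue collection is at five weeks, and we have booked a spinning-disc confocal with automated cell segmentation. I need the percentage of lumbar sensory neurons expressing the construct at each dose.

Most people would start with anti-GFP staining, but this channel can be too scarce per neuron to score, and segmentation cannot rescue that. Use RNAscope against the tag's mRNA, with a neuronal costain. At fixed settings, count neurons brighter than the mean plus two standard deviations of negative-control-probe sections, and divide by all scored, about 300 or more per mouse. Inject Cre-negative mice at each dose to measure leak. Evidence against antibodies is only qualitative, so they remain an option if a pilot gives distinct positives matching hybridisation on adjacent sections.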